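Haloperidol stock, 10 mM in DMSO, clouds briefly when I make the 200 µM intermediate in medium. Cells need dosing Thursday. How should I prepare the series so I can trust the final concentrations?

Skip the aqueous intermediate and do the serial dilution in DMSO. The clouding is almost certainly haloperidol free base precipitating, and clearing doesn't prove it has all redissolved.

Check that the stock is crystal free, then make each point at 1,000 times its final concentration. Add 2 µl to 2 ml of warm complete medium, mix immediately and dose promptly. Your stock gives a top dose of 10 µM, with 0.1% DMSO throughout, including the vehicle control.

For higher doses, 30 µM needs 0.3% DMSO, matched across all wells. Much beyond that, solubility becomes doubtful, so confirm the concentration in spun medium by HPLC.

Before Thursday, incubate a mock top dose at 37 °C and check it under the microscope for crystals.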